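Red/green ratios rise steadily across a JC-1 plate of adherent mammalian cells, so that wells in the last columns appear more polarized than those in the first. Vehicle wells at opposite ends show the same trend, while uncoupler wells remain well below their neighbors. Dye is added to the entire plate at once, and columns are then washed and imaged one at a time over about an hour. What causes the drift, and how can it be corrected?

The likeliest cause is unequal dye loading time. The last columns sit in JC-1 for up to an hour longer, and because the dye equilibrates slowly, red aggregates keep accumulating without any change in potential. Uncoupled mitochondria cannot concentrate the dye, so those wells stay low.

Stagger dye addition to match the imaging order, giving every column the same loading time (typically 20 to 30 minutes at 37°C) and wash-to-image interval. Alternatively, wash the whole plate together and image quickly at 37°C, or use a plate reader.

To confirm, process a vehicle plate in reverse column order. A timing effect will reverse, while a gradient that stays put suggests uneven seeding or temperature. Distribute controls across future plates, and normalize existing data to nearby vehicle wells, provided treatment isn't confounded with column.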